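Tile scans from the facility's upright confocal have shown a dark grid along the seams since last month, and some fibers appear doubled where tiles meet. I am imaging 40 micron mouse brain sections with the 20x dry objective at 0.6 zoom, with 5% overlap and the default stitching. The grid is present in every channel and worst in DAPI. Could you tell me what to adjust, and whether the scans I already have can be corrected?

The grid is most likely vignetting, because 0.6 zoom uses the dim, distorted edges of the field. Your 5% overlap also leaves little for alignment, which explains the doubling.

1. Raise zoom to at least 1.0 and overlap to 15%.
2. Stitch with image-based registration and blending, calculating positions from one well-structured channel and applying them to all.
3. Image a uniform fluorescent slide in each channel for flat-field correction, then test a 3 by 3 scan.
4. Ask the facility what changed last month. Off-center illumination, especially at 405 nm, suggests misalignment, while a consistent jump at every seam suggests scan rotation or stage calibration.

Existing scans are usually recoverable if you kept the individual tiles. Correct each channel with a reference taken at the old settings, ideally before anyone realigns the microscope, or estimate the shading with BaSiC in Fiji. Then restitch using Grid/Collection Stitching with compute overlap enabled. Some doubling may remain, so exclude those seams from fiber counts. If you saved only fused images, you can reduce the grid, but doubled fibers will need rescanning.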